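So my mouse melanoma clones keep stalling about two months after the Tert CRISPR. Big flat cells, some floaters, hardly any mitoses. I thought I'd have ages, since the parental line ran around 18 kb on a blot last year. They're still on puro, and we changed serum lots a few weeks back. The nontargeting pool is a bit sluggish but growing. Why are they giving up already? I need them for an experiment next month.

My best bet is that they really are running out of telomere. Your 18 kb included subtelomeric DNA, roughly 10 kb in C57BL/6 DNA cut with HinfI, though your strain and digest may differ. That could leave only about 8 kb of repeats, and two months could be 60 doublings, costing roughly 3 to 6 kb. Individual clones can also start well below the population average, and a few critically short ends are enough to stop growth.

1. Telomere exhaustion fits the delayed arrest and flat cells. Compare stalled clones with early stocks and today's parental line by TRF, and look for 53BP1 foci at telomeres. A smear still at 12 to 15 kb would not rule it out. The fix is to restart from earlier cells.
2. Serum or puro stress could be contributing, since your control is sluggish too. Split clones and controls into old and new serum, with and without puro, and count for a week. Recovery points to the medium. The knockout needs no continued selection.
3. Mycoplasma could also slow both, so run a PCR now and replace positive cultures.

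For next month, thaw your earliest vials into proven serum without puro, bank plenty, and time the final expansion to minimize doublings. If you have no early stocks, re-edit now and use a fresh knockout pool, checked by sequencing and TRAP.

Guide-resistant Tert can confirm the cause by rescuing growth, but add it to cells that are still dividing, because fully senescent ones are unlikely to recover.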